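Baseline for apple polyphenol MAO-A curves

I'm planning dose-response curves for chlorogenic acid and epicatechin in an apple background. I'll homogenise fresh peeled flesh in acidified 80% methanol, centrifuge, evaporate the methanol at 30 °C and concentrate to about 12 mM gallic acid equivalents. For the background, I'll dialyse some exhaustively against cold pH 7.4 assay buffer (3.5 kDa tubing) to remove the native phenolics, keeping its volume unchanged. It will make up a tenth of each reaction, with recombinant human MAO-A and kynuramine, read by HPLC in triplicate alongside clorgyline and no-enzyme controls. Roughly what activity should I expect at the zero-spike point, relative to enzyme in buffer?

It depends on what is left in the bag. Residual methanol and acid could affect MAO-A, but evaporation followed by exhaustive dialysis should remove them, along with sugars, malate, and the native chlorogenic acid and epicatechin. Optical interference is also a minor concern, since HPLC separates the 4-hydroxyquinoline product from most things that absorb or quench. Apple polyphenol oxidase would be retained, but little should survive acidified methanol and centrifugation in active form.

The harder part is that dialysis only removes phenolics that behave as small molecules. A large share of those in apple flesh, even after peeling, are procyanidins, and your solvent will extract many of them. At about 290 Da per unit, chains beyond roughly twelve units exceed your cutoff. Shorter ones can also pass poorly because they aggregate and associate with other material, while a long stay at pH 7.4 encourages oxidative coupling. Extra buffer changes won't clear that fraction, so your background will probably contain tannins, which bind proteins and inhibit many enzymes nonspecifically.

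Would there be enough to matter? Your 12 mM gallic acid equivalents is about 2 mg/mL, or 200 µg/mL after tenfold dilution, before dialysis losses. That is only a ceiling, since the retained share is unknown, and it leaves out everything that isn't phenolic. Does any step actually guarantee removal of protein? Inactivating polyphenol oxidase says little about hardier proteins, solvent precipitation can be incomplete, and 3.5 kDa tubing will hold nearly any that get through. With the volume unchanged, dialysis won't even dilute them.

Reasoning stops at that possibility, and the rest was found experimentally in such extracts, on very limited apple material. Thaumatin-like protein tends to survive acidified methanol, reaching a few tens of micromolar at your extract strength, and the protein fraction itself inhibits MAO-A, possibly helped by bound phenolics. The few micromolar left after your tenfold dilution can be enough to remove much of the activity.

So plan for something like half the buffer rate at zero spike, with a wide margin, and lower if tannins add to it. Compare the unspiked retentate with your final dialysis buffer first, and look for a band near 33 kDa by reducing SDS-PAGE with Coomassie. If it appears, the protein needs to be removed and the baseline remeasured before you read these curves as polyphenol effects alone.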